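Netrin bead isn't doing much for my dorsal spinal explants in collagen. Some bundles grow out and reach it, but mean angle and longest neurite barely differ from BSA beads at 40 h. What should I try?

My best bet is that the bead delivers too little netrin. The protein is sticky and spreads poorly, and a single load may fade well before 40 h. Your measurements could also be hiding a response, because netrin mainly increases the number and thickness of bundles on the facing side, which mean angle and longest neurite barely capture.

Start by rescoring your existing images blind. Measure total bundle length or outgrowth area in the quadrants facing toward and away from the bead, and compare that ratio with BSA, using explants as replicates. Plot it against bead distance too, since a response confined to the nearest explants points to limited range.

In the next experiment, add wells with bath netrin-1 at about 100 and 300 ng/ml. This is the quickest diagnostic, as responsive explants should sprout abundant bundles. If the bath works, improve delivery by soaking heparin beads in a few microlitres of roughly 100 µg/ml netrin for several hours at 4°C, rinsing only briefly, and placing two or three within 100 to 200 µm of the ventral cut edge. Check the spacing after the collagen sets, because beads drift. Score at 16 to 24 h as well, particularly with mouse tissue, since background growth can catch up by 40 h.

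If the bath fails too, try fresh protein in single-use aliquots, then check the tissue. Use about E11 mouse or E13 rat and take only the dorsal third to half. Heavy outgrowth with BSA suggests older embryos or ventral contamination.

If beads remain weak, switch to aggregates of netrin-expressing COS or HEK293 cells, which secrete continuously, with floor plate as a positive control. If your question is specifically turning, place the source against the end of an intact dorsal strip and stain for TAG-1 to see axons deflect within the tissue.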